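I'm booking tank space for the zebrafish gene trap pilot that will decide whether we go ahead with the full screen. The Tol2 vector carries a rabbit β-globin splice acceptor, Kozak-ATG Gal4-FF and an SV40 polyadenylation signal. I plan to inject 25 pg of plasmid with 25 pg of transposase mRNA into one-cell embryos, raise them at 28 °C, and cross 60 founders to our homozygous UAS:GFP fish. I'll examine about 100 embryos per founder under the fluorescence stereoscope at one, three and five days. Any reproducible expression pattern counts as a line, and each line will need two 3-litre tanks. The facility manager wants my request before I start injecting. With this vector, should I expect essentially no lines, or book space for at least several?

A yield of essentially no lines would require a failure of integration, trapping or detection. Too little plasmid and transposase gives few insertions, while too much kills or deforms the embryos, but 25 pg of each is a standard working dose for Tol2. Assuming a typical germline transmission rate of about half, 60 founders would give around 30 transmitters, often carrying several insertions each. Their germlines will be mosaic, but an insertion present in just 5% of offspring should still appear in about five of 100 embryos. All will inherit the reporter because the UAS:GFP parent is homozygous.

The cassette also holds up. The rabbit β-globin acceptor and SV40 polyadenylation signal both function in zebrafish. Giving Gal4-FF its own ATG permits expression from insertions upstream of a host start codon, although insertions further downstream may be out of frame or poorly translated. That reduces the productive fraction without eliminating it, and a few percent of roughly a hundred insertions would already supply several lines.

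A very strong activator can be toxic, whereas a weak one leaves traps invisible. Gal4-FF was designed to be better tolerated than Gal4-VP16 while still amplifying modest expression through UAS. Reporter silencing is possible, but nothing stated suggests it in this stock. Inspection on three days should catch both early and later patterns, and accepting any reproducible pattern makes the threshold for success generous.

At least several lines should be expected, with confidence of about 90 to 95%, although the exact number is much less certain. A reasonable request is 20 three-litre tanks, an allowance for ten lines, in addition to founder housing. The line tanks will be needed once the founders reach breeding age, typically about three months after injection.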